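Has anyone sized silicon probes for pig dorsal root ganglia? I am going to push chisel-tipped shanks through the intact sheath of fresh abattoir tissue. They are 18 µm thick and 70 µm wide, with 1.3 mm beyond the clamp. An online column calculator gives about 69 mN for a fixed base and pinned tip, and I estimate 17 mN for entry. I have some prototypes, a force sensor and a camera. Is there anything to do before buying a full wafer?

Test the prototypes in the ganglia first. Thin shanks can buckle on a ganglion sheath despite a fourfold pinned-tip margin. That is known for excised cat tissue, but has not been established for pig. Piercing a phantom will not answer the question.

Make about ten insertions into fresh tissue at your real approach angles, with force and video recorded together.

- If a shank bows well below 69 mN, the first fix to try is designing for a free tip, as described below.
- If it bows near 69 mN, measure the entry force with a stiffer shank and resize for that force.
- If it always goes in, confirm in other pigs' ganglia and then keep the design.

For a free tip, use P = π²EI/(KL)² with K = 2 in place of 0.7. Take E as 169 GPa, L as the unsupported length and I as width × thickness³/12. Your capacity drops about eightfold, to roughly 8 mN. Aim for three times the entry force, or 51 mN on your estimate.

If you have to order before testing, use that target and specify at least 33 µm.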